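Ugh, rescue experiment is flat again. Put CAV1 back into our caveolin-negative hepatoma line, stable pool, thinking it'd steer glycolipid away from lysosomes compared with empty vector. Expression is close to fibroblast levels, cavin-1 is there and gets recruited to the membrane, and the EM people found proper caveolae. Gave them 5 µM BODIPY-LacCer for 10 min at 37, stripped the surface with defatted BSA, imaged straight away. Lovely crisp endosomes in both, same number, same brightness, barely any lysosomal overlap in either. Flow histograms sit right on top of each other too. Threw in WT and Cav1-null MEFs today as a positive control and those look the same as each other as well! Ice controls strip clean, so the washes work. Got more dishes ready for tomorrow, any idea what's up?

Your loading is most likely too short. Ten minutes mainly labels early endosomes, and caveolae bud slowly, so other routes probably dominate uptake. Missorting without caveolae can take hours of lipid excess to appear, which would explain the matching MEFs too. A longer chase alone adds no lipid.

For tomorrow:

1. Load all four lines with 5 µM BODIPY-LacCer on BSA for 3 hours at 37 °C, then wash and chase probe-free for 1 hour. Include defatted BSA to catch recycled probe. Keep your short pulse as a control that should match.
2. Load lysosomes tonight with far-red dextran and wash it out a few hours before labeling, or use far-red LysoTracker. Avoid red markers, since concentrated BODIPY also emits red.
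3. Image live and score the fraction of lipid in lysosomes and the Golgi region per cell. Repeat the flow for retained probe.
4. Treat a spare WT dish overnight with about 2 µg/mL U18666A. Cholesterol accumulation should shift LacCer toward late endosomes and lysosomes, showing whether you can detect rerouting.

This effect doesn't hold in every lab and may not extend to hepatoma cells, so check the MEFs first. Look for a Golgi-like pool in WT, versus bright lysosomes and more retained probe in the nulls.

If only the MEFs separate, vary concentration and loading time separately in the hepatoma pair. If U18666A works but both pairs match, try 0.5 to 1 µM probe, bound cold for 30 minutes before warming, since heavy loading may mask a selective uptake route. If those are flat too, CAV1 may simply not control LacCer sorting in these cells. Your reconstitution looks sound, so I wouldn't remake the line.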